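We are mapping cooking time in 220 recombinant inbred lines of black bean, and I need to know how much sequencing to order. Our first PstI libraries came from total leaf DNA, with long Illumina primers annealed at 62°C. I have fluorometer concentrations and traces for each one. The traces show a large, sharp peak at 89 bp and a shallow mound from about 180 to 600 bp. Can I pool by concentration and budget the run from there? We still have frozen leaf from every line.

Hold the order, because those concentrations include a product that will give you no useful markers. Pooling by them would shortchange lines with the largest peaks and leave gaps in your map. Although it resembles primer dimer, a peak of this size in common bean PstI libraries is probably amplified from mitochondrial DNA, apparently by partially annealed primers. Removing it afterward will not restore the library yield it displaced, so remake the libraries.

1. Check the source. Apply your present protocol to purified mitochondrial, chloroplast and nuclear DNA, as well as total DNA, lambda DNA and water. A product unique to the mitochondrial and total samples supports this diagnosis. If lambda or water produces it, investigate your reagents. This matters because the evidence is limited to one library design in bean, and the product's structure is unknown.

2. Remove organelle DNA before breaking the nuclei. Grind frozen young tissue and take it up in 100 mM Tris-HCl at pH 8 with 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. The detergent frees DNA from the organelles. Give it 10 minutes at 200 g, discard the liquid and use the nuclear pellet for extraction.

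3. Amplify in two steps so that partial matches are unstable. Your primers must be long enough to anneal at 72°C. Program an initial 2 minutes at 95°C, around 24 rounds of 95°C for 20 seconds and 72°C for 20 seconds, and a closing 5 minutes at 72°C. Adjust the rounds to obtain enough material without favoring small fragments.

4. Read the traces now, before size selection masks the result. The mound should persist as the peak dwindles. A separate peak around 125 to 130 bp is likely adapter dimer.

5. Balance the lines by their concentration within 200 to 500 bp, gel-select that window from the pool and quantify again.

Then estimate reads as lines multiplied by expected loci multiplied by target depth, divided by the usable read fraction. A shallow run of the new pool will supply that fraction.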